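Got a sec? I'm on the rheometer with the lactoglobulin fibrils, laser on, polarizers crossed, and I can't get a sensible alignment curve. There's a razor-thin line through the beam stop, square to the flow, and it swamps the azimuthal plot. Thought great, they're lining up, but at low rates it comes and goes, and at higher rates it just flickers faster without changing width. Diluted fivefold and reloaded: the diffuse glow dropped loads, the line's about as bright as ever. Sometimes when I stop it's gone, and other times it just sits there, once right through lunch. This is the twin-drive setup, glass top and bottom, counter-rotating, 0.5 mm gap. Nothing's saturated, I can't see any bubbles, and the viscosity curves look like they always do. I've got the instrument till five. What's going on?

My best bet is a scratch or dried smear on one of the glass plates, which can show even between crossed polarizers. A mark running along the flow scatters a thin line square to it, flashes each time it passes the beam, and stays if you stop with it there. Fibril scattering would have weakened on dilution.

To check, creep round until the line appears, then hold one plate still and turn the other, and swap. The marked plate is the one that takes the line away and brings it back at the same angle every revolution. If it follows neither, suspect lint in the sample and reload with clean tips.

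Inspect that plate's two faces under a torch with the laser off. Wash with warm detergent, rinse with water then ethanol, blow dry, and try a slow full turn of each plate with water loaded, at the same exposure and gain. A single blank can land on clean glass and miss the mark. If the line survives, swap the plate or move the beam to a clear radius, recalculating the local shear rate.

If it isn't fixed in half an hour, record short exposures and discard the frames with the line. Where it flickers too fast, mask the narrow sectors it covers in the blanks, treat them as missing, and fit the rest. Real alignment should give broader lobes in the same direction, so use one mask throughout and report any peak it hides as unresolved. Go back to your original concentration for more signal, and save ten minutes before five for water backgrounds over full revolutions.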